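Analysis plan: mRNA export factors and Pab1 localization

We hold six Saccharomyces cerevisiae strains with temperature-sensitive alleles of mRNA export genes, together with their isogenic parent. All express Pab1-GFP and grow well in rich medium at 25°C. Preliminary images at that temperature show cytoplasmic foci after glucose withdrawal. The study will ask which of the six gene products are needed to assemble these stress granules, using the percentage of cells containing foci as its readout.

Inactivation will consist of 10 minutes in glucose medium prewarmed to 37°C. The customary hour can suppress granules even in wild type, creating false hits against unshifted controls and masking true hits against heated ones.

Because support for this timing is limited, we will first run the parent through the entire assay with holds of 0, 10, 20, 30 and 60 minutes. Induction, defined as the starved minus the fed percentage of positive cells, must remain near its unshifted value. A weak response will prompt less heating. Starvation will not be extended, since granules can begin resolving by 30 minutes.

Mid-log cultures will be split into shifted and 25°C arms, washed into temperature-matched medium with or without glucose, and imaged after 10 minutes. A blinded scorer will count at least 100 cells per condition in each of three biological replicates.

Hits must lose substantially more induction on shifting than the parent, assessed by the genotype-by-temperature interaction. Negatives will be retested after an hour at 33°C and remain inconclusive until inactivation is confirmed.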